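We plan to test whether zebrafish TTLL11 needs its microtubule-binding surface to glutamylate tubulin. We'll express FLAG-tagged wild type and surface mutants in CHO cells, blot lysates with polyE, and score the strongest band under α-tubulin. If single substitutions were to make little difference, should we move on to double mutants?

**Best answer**

Your score relies on migration to establish identity, and molecules that migrate alike are easily merged into one. Bacterial plasmids get undercounted for this reason: an opened circle can overlie a linear plasmid until specific probes distinguish them.

Your equivalent would be a second polyE-reactive protein beside β-tubulin. In TTLL11-transfected HEK293T cells, an unidentified substrate sits between α and β and remains glutamylated despite binding mutations. With your enzyme and cells that is only a suspicion, but it could make informative mutants look normal.

Before cloning anything, rerun the samples on a tubulin-resolving gel and find α and β with their own antibodies on the same membrane. Look for polyE signal between them, loading less or running longer if bands overlap. Exclude any middle band, and rescore your single mutants on β alone.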